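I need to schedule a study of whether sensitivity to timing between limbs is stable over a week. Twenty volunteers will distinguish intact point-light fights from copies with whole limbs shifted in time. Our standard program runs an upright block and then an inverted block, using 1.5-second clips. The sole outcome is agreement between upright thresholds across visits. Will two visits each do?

Before booking anyone, I notice that these foils preserve much of what makes the target look natural. A manipulation that erodes something common to both choices may leave no mark on performance. Whole-limb shifts accordingly give similar thresholds either way up, probably because both figures look human. If I needed an inversion cost, I would have to desynchronize joints within limbs.

Our two blocks may well come out alike, then. But the inverted threshold never enters the outcome, and timing between limbs is exactly what we mean to measure. A missing cost cannot change how well the upright thresholds agree.

Two visits will do. I will book them a week apart, run the program unchanged, and compare each person's two upright thresholds.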